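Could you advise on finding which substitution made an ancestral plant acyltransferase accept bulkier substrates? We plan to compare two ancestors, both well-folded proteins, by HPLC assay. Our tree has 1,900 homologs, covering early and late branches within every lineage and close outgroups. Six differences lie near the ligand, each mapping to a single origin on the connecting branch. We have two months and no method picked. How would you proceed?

Most people would worry that resurrected enzymes misfold, but yours fold well.

What catches my attention is that every experiment will rely on one inferred list, and tests with a common dependency can agree in error. In conventional optical eye scans, collagen's effect on polarized light can put the same false gap into every slice.

For ancestral enzymes, the equivalent trouble needs thin sampling. Missing relatives let several late gains masquerade as one early substitution, which then passes the functional tests. Your tree includes the relatives that would expose this, and still gives each candidate one origin.

So use ordinary mutagenesis. Put each of the six substitutions into the older ancestor, assay small and bulky substrates beside both ancestors, and test combinations for interactions. Report the change or combination that reproduces the shift as its likely historical cause.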